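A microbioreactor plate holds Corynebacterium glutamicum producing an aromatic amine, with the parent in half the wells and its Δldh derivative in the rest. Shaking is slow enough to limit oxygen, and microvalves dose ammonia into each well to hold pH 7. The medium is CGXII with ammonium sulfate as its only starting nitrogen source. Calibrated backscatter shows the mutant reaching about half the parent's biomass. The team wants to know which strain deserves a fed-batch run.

Rejecting the mutant as redox-limited could discard the better producer. Ammonia delivery follows acid formation, so less lactate means less nitrogen. Growth therefore reflects medium as well as genotype. Urea supplies nitrogen and CO2 and can restore near-parental growth, although evidence is limited and the mechanism unproven. Rerun both strains in replicate with and without 5 g/L filter-sterilised urea.

Since titre equals biomass times product per biomass, weak growth can also hide good production. Shortlist on titre divided by dry biomass, check absolute titre, and decide in fed-batch with both strains in the growth-restoring medium.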